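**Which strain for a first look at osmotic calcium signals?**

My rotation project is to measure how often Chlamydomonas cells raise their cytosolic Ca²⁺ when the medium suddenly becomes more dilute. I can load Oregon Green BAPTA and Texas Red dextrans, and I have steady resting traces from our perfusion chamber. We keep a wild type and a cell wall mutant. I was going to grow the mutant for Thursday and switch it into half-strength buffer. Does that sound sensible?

**Best answer:** People usually pick the mutant expecting more swelling and stronger signals, but wall-deficient cells can stay silent on dilution, even when they outrespond walled cells to salt. Grow the walled wild type. Half-strength buffer is too mild, so switch rapidly to deionized water with 50 µM CaCl₂, and expect half or more to respond. Count green/red ratios over 3% above baseline for at least two consecutive frames, since spikes average only about 6%. Evidence for the strain difference is thin, so run both together if you try the mutant.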